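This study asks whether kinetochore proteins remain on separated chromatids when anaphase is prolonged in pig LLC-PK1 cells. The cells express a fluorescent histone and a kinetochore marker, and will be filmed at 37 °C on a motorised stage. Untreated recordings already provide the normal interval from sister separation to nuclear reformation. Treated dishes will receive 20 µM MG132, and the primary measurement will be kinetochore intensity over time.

Dosing time will be calibrated before any intensities are compared. Inhibition must begin after enough securin has gone for separation but while cyclin B remains, so addition must anticipate the drug's lag. Addition at onset suits human U2OS and RPE1 cells, whereas Drosophila S2 cells need roughly 30–60 minutes' head start, an estimate based on few cells. Neither schedule will be assumed here.

In a pilot, we will mark many metaphase cells, image them once, add the drug and follow every position. For each cell we will calculate:

Lead time = anaphase onset time − drug addition time.

Whole movies will be scored as normal exit, anaphase arrest or metaphase arrest. Anaphase arrest requires separated, condensed chromatids without nuclear reformation long after controls exit. We will plot outcome against lead time and locate the window between normal exits and the point where onsets cease.

If that window lies near zero, subsequent cells will be dosed individually at onset. Otherwise, we will dose cohorts and include cells separating within it. Their intensities will be compared with untreated anaphases, because arrested cells retain Cdk1 activity.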